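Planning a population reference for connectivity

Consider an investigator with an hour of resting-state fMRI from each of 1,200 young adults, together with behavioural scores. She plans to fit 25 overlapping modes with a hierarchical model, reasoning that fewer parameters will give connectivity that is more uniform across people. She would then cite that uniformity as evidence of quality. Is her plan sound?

Both halves of the plan need changing. With stochastic PROFUMO at this sample size, 100–150 modes can yield far more uniform connectivity than 25. Uniformity also does not establish quality. It may rise because signals merged in coarse modes stop creating spurious edges, but stronger shrinkage toward the group prior could do the same.

A practical, though unproven, approach is to fit both scales and compare predictions. Use the stochastic version, since classic PROFUMO can lose all but about 40 modes. Switching is no guarantee, so count the non-empty, non-artefactual modes in the group and in individuals. Keep the broad and added modes together, compute partial correlations with a Tikhonov parameter of 0.01, and apply Fisher's transformation.

Before citing uniformity, regress both map sets onto split halves of held-out scans without the connectivity prior. Examine all edges and matched modes separately, and disregard uniformity if its gain disappears or individuals become harder to identify. Build the reference at the scale that gives the best cross-validated prediction of a score excluded from the main analysis.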